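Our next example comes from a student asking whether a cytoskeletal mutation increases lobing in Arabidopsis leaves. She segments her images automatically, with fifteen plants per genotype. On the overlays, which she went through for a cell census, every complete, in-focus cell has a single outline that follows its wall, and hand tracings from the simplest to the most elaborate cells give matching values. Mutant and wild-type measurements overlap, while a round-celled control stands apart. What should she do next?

A program can measure only the cells it has outlined. When it loses the large, heavily lobed ones, a mutant with extra lobing can pass for wild type, and you need an independently chosen, hand-outlined sample to find out. But remember her overlays. Every eligible cell is there, in one piece, and the measurements hold across the whole range of shapes. Nothing has been lost, so she should use her automated numbers.

She takes each cell's circularity, which is four pi times area over perimeter squared, and its solidity, which is area over convex hull area. More lobing generally pushes both down. She averages them by plant, because neighboring cells are not independent replicates, and that gives her fifteen values per genotype for each measure. Then she calculates mutant minus wild type with a confidence interval, using an ordinary Welch comparison.

If the intervals exclude the smallest change she would care about, she reports that lobing is effectively unchanged. If they are too wide to tell, she grows more plants.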